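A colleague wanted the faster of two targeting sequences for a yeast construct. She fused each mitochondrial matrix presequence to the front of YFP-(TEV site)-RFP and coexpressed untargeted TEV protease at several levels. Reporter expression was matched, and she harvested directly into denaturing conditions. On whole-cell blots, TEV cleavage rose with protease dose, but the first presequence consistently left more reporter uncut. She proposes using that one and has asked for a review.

Her reading is sound. The question for any protection assay of this kind is whether the protease can follow the reporter into the compartment. That is a real concern with peroxisomes, which take in folded proteins together with bound partners. There, TEV probably arrives on its substrate and keeps cutting, so blots can flatten large differences and the severed fragment has to be located by microscopy.

These reporters go to the mitochondrial matrix. They must unfold to thread through the TOM and TIM23 channels, and a bound protease with no presequence would be left behind. Import should therefore end the opportunity for cleavage.

She can finish with ordinary densitometry. Using one antibody and unsaturated exposures, she should divide the TEV product signal by the total reporter signal, taking care not to count normal presequence removal as TEV cleavage. That fraction approximates k_cut/(k_cut + k_import), so less cleavage at a shared, intermediate protease dose indicates faster import. She should go ahead with the first presequence.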